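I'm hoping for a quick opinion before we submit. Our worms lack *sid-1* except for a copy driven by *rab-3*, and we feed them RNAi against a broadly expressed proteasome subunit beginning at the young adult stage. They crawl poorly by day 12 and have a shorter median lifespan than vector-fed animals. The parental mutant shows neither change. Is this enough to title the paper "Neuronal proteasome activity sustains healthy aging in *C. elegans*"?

Hold that title. Your endpoints fall after day 5, when *rab-3* constructs may also express intestinally, and this type of strain can respond to gut-directed RNAi. The parent has no transgene to misexpress, so it offers no reassurance. The evidence is sparse, so test your line: photograph a promoter reporter at days 1, 5 and 12 beside same-age nontransgenic worms, and see whether RNAi dims an intestinal fluorescent marker late in life. Then repeat both endpoints with gut-restricted knockdown. Meanwhile, write that the subunit is needed in transgene-expressing cells, which could be neurons, gut or both.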